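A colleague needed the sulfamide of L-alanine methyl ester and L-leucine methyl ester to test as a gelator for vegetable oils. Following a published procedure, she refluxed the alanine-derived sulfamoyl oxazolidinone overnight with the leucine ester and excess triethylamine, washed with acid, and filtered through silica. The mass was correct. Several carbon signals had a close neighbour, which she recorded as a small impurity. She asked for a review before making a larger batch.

The extra signals need explaining before she scales up. Long heating with base can invert either α-carbon, probably by reversible deprotonation, even when a published procedure is followed exactly. For independent inverted fractions p and q, the unwanted diastereomer is p(1−q) + q(1−p) of the product, so 10% at each centre gives 18%. It has the correct mass, survives acid washing and will probably pass through silica with the product.

She should look for pairs at the α, β and carbonyl carbons, some of which may coincide, and measure the ratio from resolved methoxy or NH proton signals or by HPLC. LC-MS will distinguish an epimer from symmetrical byproducts.

The next batch should keep heat and base apart:

1. Heat alanine methyl ester hydrochloride, about 2 M in acetonitrile, with 3.3 equivalents of sulfuryl chloride and no base for 24 hours, between 60 °C and reflux. Trap the acidic gases.
2. Evaporate, stir with ether for an hour, filter and concentrate. Use this crude sulfamoyl chloride directly.
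3. Combine it, about 0.14 M in dichloromethane, with 1.1 equivalents of leucine methyl ester hydrochloride. Cool in ice and add about 1.3 equivalents of triethylamine last. Neutralizing all the acid takes about 2.1, so add more, cold, if conversion stalls.
4. Stir for 30 minutes at room temperature, wash with 1 M hydrochloric acid and brine, and chromatograph.
5. Measure the ratio in both crude and purified material. Spike in a reference made from the D-leucine ester to show that the analysis separates the diastereomers. Use chiral HPLC for enantiomeric purity.

Evidence for the scrambling is limited to aspartate and glutamate derivatives, and its cause is untested. Her own measurements must therefore establish its extent for this pair, whichever route she uses.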